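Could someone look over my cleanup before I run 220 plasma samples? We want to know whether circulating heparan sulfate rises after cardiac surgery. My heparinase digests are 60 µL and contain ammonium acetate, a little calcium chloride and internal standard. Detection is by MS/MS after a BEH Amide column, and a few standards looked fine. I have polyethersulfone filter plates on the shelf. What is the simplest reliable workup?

The natural first choice is to heat, filter and inject, avoiding nonvolatile additives. Unfortunately, free calcium goes straight through the filter, and your column may soon stop resolving isomers, biasing results upward.

Add EDTA for the column's sake, even though heat will stop the heparinases. Wait until digestion is over, then pipette 6.7 µL of 25 mM stock into every well, standards and blanks included. That gives 2.5 mM, which must exceed the combined calcium and magnesium from buffer and plasma.

Heat the sealed plate for 10 minutes at 95 °C and spin for 5 minutes at roughly 3,400 × g. Spin the supernatant through 30 kDa regenerated cellulose, then add one volume of acetonitrile in glass inserts. Leave your polyethersulfone plates on the shelf, as they can release PEG-like contaminants, as can polypropylene ones.

The column problem is anecdotal and calcium's role unproven, so validate in plasma and chart resolution in a pooled control. Check EDTA suppression on a spare column, and divert its elution window if necessary.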